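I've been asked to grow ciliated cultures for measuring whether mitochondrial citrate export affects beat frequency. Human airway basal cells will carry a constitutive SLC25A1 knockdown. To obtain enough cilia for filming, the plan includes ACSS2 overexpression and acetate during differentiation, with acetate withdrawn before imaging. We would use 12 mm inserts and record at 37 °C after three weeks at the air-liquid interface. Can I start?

The filming looks routine, but producing the material depends on a detour around a blocked pathway. A detour can deliver the right molecule and still fail to support a particular job, because the cell may not share that molecule freely among its users.

My detour is acetate through ACSS2, and the job is committing basal cells to a ciliated fate, which normally draws on citrate cleaved by ACLY. If the supplies aren't interchangeable, I could wait three weeks and have little to film. I might even blame the whole shortage on the knockdown.

In these cells, that is the outcome to expect. ACSS2 raises total acetyl-CoA, yet with acetate it leaves fewer ciliated cells than the knockdown alone. The enzymes probably feed distinct pools, although excess ACSS2 might also do harm. So the plan isn't ready.

I'll support differentiation with citrate instead. Basal cells barely express SLC13A5, so I need to introduce that transporter, run it with and without citrate, and verify that intracellular citrate rises. The transporter alone won't rescue, and even with citrate I should expect only partial recovery. I'll pilot this beside untreated knockdown and control cells, measuring ciliated area and FOXJ1 mRNA at three weeks. That yield will set the number of inserts, and citrate will be the supplement I withdraw before filming.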